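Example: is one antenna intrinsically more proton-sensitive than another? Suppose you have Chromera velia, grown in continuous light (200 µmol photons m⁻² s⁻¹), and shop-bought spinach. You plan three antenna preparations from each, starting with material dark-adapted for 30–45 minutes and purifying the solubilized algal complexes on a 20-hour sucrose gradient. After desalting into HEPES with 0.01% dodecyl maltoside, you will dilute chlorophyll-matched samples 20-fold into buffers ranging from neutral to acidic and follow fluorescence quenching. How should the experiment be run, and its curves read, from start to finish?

I first wonder whether zeaxanthin could survive dark adaptation and make the algal antenna seem intrinsically more sensitive. Bound pigment could survive the gradient, but a substantial amount would have to be present at harvest. Cells acclimated to this moderate light should hold mostly violaxanthin, darkness allows some further reconversion, and shop spinach should contain little zeaxanthin. I expect a minor contribution, which HPLC of the final preparations can confirm.

Next I consider detergent. Dilution leaves 0.0005% dodecyl maltoside, well below its critical micelle concentration, so aggregation will cause quenching even at neutral pH. Unequal carryover could distort rates, but identical desalting and a neutral baseline for each preparation should largely handle that.

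I would therefore proceed as planned, purifying both antennas cold in dim light and checking their absorption spectra and pigments. I would dilute matched samples into stirred buffers from about pH 7.6 to 4.5 at constant temperature, record fluorescence under modest blue light from the moment of mixing, and measure the final pH. After a few minutes, I would add detergent back, expecting recovery if the quenching is reversible. Then I would normalize to initial fluorescence, fit rates and amplitudes, subtract each neutral rate, and plot the remainder against pH. I expect both to quench faster in acid. A midpoint consistently at higher pH identifies the intrinsically more proton-sensitive antenna under these conditions, while uniformly faster quenching indicates only a greater tendency to aggregate or quench.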